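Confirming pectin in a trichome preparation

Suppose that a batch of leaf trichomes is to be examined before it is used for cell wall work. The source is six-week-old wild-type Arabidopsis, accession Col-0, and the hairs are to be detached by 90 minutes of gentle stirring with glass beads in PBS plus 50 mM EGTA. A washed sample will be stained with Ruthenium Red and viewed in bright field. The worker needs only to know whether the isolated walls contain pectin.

The color in such a slide arises when a positively charged dye binds to the acidic groups of pectin in the wall. Before interpreting it, one should ask whether the isolation procedure alters the response to the chosen dye.

With Toluidine Blue O it does, at least on qualitative inspection. Five minutes leaves the majority of stirred trichomes pale while turning the majority of vortexed ones pinkish purple. Stirred material needs roughly an hour in that dye, and a second stain, before a lack of color can be taken as a lack of pectin.

The present sample, however, is stained with Ruthenium Red. This dye colors trichomes evenly red whether they were stirred or vortexed, so the gentle release gives no reason to extend the incubation or prepare a vortexed control. Although the stain could overlook the removal of some pectin, the question here concerns presence alone.

Follow the ordinary Ruthenium Red procedure, rinse, and examine the walls. If they are evenly red, record that the preparation contains pectin and proceed with the work.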